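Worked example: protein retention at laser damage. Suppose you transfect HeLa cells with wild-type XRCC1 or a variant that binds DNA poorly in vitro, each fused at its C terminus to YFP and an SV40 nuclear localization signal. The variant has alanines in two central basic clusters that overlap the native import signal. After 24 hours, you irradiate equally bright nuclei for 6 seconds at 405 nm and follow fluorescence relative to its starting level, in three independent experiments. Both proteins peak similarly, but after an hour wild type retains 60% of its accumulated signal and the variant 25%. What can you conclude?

Following a fluorescent fusion at laser damage works for proteins that reach the nucleus, move freely within it and tolerate a tag. XRCC1 is a soluble nuclear scaffold with flexible linkers and suits the method well. The variant might have failed the first requirement because its substitutions overlap the import signal, but the added SV40 sequence supplies import, and choosing equally bright nuclei matches nuclear concentration.

YFP could hinder DNA binding, or the basic SV40 peptide could add some. Both proteins carry the same additions, however, at the C terminus, far along the chain from the central clusters. To create a gap of 60% versus 25%, the tags would have to affect the two very differently, and the similar peaks show that both fusions remain competent for recruitment. Any DNA affinity supplied by the peptide would more plausibly compensate for the lost charges and narrow the gap. Photobleaching is also a poor explanation, because the same fluorophore under the same imaging schedule should fade similarly.

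The central basic clusters are therefore needed for normal retention of XRCC1 at laser damage, but are largely dispensable for its initial accumulation. Together with the in vitro defect, this supports a model in which DNA binding helps hold XRCC1 at lesions after recruitment by other interactions, chiefly with poly(ADP-ribose). The retention defect is the direct finding, and lost DNA binding is its likeliest explanation, although the imaging does not itself identify the contact or measure repair.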